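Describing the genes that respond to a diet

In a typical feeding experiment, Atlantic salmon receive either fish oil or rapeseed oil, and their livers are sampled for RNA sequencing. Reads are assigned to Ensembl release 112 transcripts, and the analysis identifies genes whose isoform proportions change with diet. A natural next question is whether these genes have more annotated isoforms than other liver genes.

Before averaging, tabulate transcripts per gene across the entire annotation and see how the distribution ends. One expects a long, thinning tail, but this release stops at ten. The cause may be a pipeline limit, though that has not been confirmed. A gene listed with ten is best understood as having ten or more, and treating that value as exact will usually narrow differences between groups.

Close the histogram with a bin marked "10+", and state what share of each group falls there. For the comparison group, take nonresponding genes that passed the same usage filters, including the minimum of two isoforms.

Set ceiling genes aside from both groups when computing means, while retaining them in the dietary expression analysis. The resulting means are lower, cover only genes below ten and are not necessarily less biased.

Apply a permutation Wilcoxon test within expression strata twice, once omitting ceiling genes and once tying them at the top. A conclusion that holds in only one version should be reported as dependent on uncertain counts.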